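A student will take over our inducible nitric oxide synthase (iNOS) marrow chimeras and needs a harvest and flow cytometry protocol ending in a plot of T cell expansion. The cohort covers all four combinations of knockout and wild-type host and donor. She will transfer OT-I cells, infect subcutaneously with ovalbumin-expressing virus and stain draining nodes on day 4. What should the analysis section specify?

Each chimera type will include uninfected mice, with unirradiated knockouts and wild types alongside. The student will pool the same six nodes and count all cells before staining.

Infected-to-uninfected ratios of total cells will be compared first, because knockout hosts with wild-type marrow fail to trap lymphocytes, which OT-I counts alone would miss.

Each chimera's direction of effect will then be compared with intact knockouts, whose specific counts roughly double while both reciprocal chimeras' counts fall.

She will label the plot "expansion" only if swelling is comparable and directions agree, and otherwise "OT-I cells recovered".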